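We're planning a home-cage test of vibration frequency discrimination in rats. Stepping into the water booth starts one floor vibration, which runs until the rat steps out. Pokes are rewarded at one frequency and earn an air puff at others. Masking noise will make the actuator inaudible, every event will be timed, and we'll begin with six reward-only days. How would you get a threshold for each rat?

The first objection you'll hear is that rats could listen to the actuator, but your masking noise answers it. My question is what goes into a trial count when simply walking in is enough to add to it. A summary that joins responsive and unresponsive portions makes a strong, restricted effect look feeble. Worm researchers meet this when a diet changes early mortality, but a test across all ages finds nothing because later deaths wash the difference out.

For you, visits made to drink are the early deaths, and any quick in-and-out visits are the later ones. Mice in tone tasks make plenty of these, probably without meaning to drink. Treating them as withheld responses inflates false alarms and reduces d′, giving thresholds that are too high. I'd suspect that your rats could look less sensitive for this reason too.

Use the six reward-only days to find out. Plot durations separately for visits with and without pokes. If there's no distinct brief peak, keep everything. If there is, settle on a cutoff that covers it and has hardly any pokes below it, then remove all shorter visits, safe and punished alike. Calculate each withholding rate as (pokeless visits + 0.5)/(visits + 1), convert to d′, and find where that crosses 1. A rat that jumps straight off the punished vibration may have discriminated perfectly well, so show the all-visit threshold alongside the filtered one.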